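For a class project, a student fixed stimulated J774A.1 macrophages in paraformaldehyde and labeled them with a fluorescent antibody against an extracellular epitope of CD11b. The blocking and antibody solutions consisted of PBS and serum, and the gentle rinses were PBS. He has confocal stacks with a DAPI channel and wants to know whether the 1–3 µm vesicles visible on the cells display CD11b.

**When does detergent compromise such images?** It does so when cells are permeabilized to reach proteins inside vesicles, because even weak mixtures can detach large vesicles after fixation.

**Does that apply here?** No. His epitope faces outward, and none of his solutions contained detergent. The preparation suits his question as it stands.

**How should he proceed?** He should analyze his existing stacks in the ordinary way, excluding bodies with nuclear fragments and scoring a vesicle as positive when its rim is brighter than an isotype control imaged at the same settings.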